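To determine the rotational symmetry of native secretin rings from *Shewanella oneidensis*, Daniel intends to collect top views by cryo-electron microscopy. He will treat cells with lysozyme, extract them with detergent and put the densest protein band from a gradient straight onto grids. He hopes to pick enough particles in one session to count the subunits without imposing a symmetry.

Daniel should first identify that band's proteins by mass spectrometry. A similar protocol leaves PorK/N rings swamped by OmpA-like proteins in one *Porphyromonas gingivalis* strain. If his secretin is swamped too, the remedy there deserves a small trial, though it may not transfer. He should lyse with detergent, clarify, ultracentrifuge, digest the pellet with lysozyme for 15 min at 37 °C in 1% dodecyl maltoside, 500 mM NaCl and 5 mM EDTA, and pellet again. Comparing equal proportions of both pellets and the final supernatant, he should adopt it if contaminants leave while full-length secretin stays pelleted.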